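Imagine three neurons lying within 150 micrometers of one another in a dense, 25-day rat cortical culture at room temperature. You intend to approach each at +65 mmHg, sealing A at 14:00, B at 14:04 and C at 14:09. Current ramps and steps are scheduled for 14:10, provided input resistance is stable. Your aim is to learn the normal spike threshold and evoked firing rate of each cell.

Question 1: In which direction would the 14:10 measurements be biased, and why?

Answer: They would be biased toward greater excitability. In these cultures, pipette outflow and indentation mechanically set off a calcium plateau that travels hundreds of micrometers and involves roughly one neighbor in three. A minute or two later, responders have thresholds about 2 mV lower, and repetitive spikers fire faster on stimulation. Both A and B lie within reach of the approach to C.

Question 2: By 14:10, A will have been sealed for ten minutes. If its input resistance is stable, is it ready?

Answer: It is not. The relevant interval runs from the most recent nearby seal, which will be only one minute old. Input resistance does not clearly change in affected cells, so it cannot show whether A was spared.

Question 3: How should the session run?

Answer: For each cell, approach, indent, release pressure, seal with weak suction and restart a 10-minute timer. Reject any cell that is injured or breaks in prematurely. The delay lets threshold and evoked firing return to about baseline, so start the ramps and steps at 14:19.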